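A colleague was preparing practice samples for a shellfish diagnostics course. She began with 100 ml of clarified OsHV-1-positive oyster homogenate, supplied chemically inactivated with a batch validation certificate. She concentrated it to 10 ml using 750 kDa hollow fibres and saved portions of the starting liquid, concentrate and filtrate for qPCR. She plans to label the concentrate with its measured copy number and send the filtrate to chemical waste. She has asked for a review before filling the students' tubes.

Her approach is sound, and she can keep the membrane she used.

The concern with this cutoff arises when the feed contains live virus. Although OsHV-1 looks too large to cross, something like a twentieth can reach the permeate. From heavily infected tissue, that can be nearly as lethal on injection as the starting material. Anyone needing a noninfectious permeate from such a feed should try 500 kDa and verify it in susceptible oysters, because the evidence for that cutoff is narrow.

Her material, however, arrived with validated inactivation. There is no infectious dose for the membrane to remove, and she is relying on it only to raise the concentration of a qPCR target. A little passage means slightly lower yield. It will not bias the label, because she is measuring the concentrate directly.

She should finish in the usual way:

1. Extract equal volumes of the three saved samples in replicate, with an extraction blank.
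2. Run qPCR with a standard curve and no-template controls. Include a tenfold dilution of the concentrate's extract to check for inhibition, since tissue components may have concentrated too.
3. Calculate recovery as (concentrate copies per ml × 10 ml)/(feed copies per ml × 100 ml). If it is unexpectedly low, the filtrate result will help distinguish passage from losses on surfaces.
4. Assign the label from the measured concentration, without assuming an exact tenfold gain. Chemical treatment can affect amplification, so she should use the same assay as the students.
5. Mix thoroughly, dispense single-use portions and freeze them. Check tubes from the beginning and end of filling for agreement.
6. File the certificate with the preparation record and dispose of the filtrate as planned under local rules.

Some qPCR signal in the filtrate would be unsurprising, since inactivated virus still contains DNA. It would give her no reason to refilter or to test the liquid in animals.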